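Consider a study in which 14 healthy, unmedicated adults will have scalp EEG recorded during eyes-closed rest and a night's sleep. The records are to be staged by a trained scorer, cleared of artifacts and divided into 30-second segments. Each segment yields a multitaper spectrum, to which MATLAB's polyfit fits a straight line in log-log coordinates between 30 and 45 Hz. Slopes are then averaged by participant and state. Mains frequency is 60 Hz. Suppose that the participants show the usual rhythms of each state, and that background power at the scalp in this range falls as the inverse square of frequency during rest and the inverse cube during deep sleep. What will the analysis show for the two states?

A power law becomes a straight line in log-log coordinates, with a slope equal to its exponent. An inverse square therefore gives −2 and an inverse cube gives −3, provided that the background dominates the fitted band and the same logarithm is used on both axes.

The main question is whether rhythms could pull the line, since polyfit cannot distinguish peaks from background. Eyes-closed rest brings alpha near 10 Hz and some beta, while deep sleep brings slow waves below about 4 Hz and some spindles at roughly 11–16 Hz. These would distort a broad fit, but they lie below the chosen band. A beta tail or weak harmonic might reach its lower edge. Shifting the slope by a whole unit, however, would require a tilt amounting to 50% extra power at one end relative to the other. Ordinary resting and sleep rhythms are unlikely to approach that between 30 and 45 Hz.

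Mains interference is another possible peak, but 60 Hz lies 15 Hz beyond the upper limit, far outside ordinary multitaper smoothing for 30-second segments. Residual muscle activity can flatten scalp spectra and would matter when attributing a slope to cortex. Here, though, the stated power laws already describe the background at the scalp, which is what the analysis measures.

The analysis should show mean slopes close to −2 during eyes-closed rest and −3 during deep sleep. Individual segments will scatter because the band is narrow, but participant averages should reveal a spectrum about one unit steeper in deep sleep. The straight-line fit is adequate for this purpose.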